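It is tempting to conclude that a new vaccine is worse when its rabbit antibodies inhibit parasites less well than stored antibodies in the same assay. Yet even an identical vaccine can yield different potencies in separate cohorts, for unexplained reasons. The apparent defeat may reflect which cohort received it.

More generally, scatter among members of one batch does not tell you how far a whole new batch may move.

Exercise

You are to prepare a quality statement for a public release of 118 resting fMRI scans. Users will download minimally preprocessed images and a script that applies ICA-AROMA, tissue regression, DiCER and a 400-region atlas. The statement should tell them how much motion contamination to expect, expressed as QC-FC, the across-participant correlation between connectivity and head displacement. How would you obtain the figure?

Solution

One execution of the script is one batch, and every user will produce another. Bootstrapping your participants, like examining rabbits within a cohort, leaves differences between batches unseen. The resemblance is only statistical, since here we know the cause: ICA starts randomly, and different runs remove different components. A single figure could promise cleaner data than users will get, or undersell the release. Fortunately, a new batch requires no new participants.

AROMA's randomness remains in the cohort average, and DiCER amplifies it by working from different residuals each time. At this sample size, mean QC-FC may differ between runs by around 0.1. Fixing the seed makes one draw repeatable without making it typical.

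Run the script about ten times from ICA onward, with distinct recorded seeds and no cached decompositions. Recompute tissue signals and DiCER regressors, and score each run without averaging connectivity across runs. Publish the mean, minimum and maximum, explaining that someone who runs the pipeline once faces the full spread.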